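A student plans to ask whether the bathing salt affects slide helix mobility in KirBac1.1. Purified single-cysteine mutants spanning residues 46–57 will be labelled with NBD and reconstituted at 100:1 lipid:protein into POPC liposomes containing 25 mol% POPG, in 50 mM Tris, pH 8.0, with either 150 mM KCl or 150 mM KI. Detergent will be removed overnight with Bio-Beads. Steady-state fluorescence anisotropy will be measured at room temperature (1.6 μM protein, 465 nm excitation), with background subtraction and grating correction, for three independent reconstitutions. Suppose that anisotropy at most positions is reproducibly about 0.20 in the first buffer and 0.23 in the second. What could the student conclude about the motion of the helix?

Steady-state anisotropy reflects how far a probe rotates before it emits, so it depends on fluorescence lifetime as well as motion. In the simple Perrin model, r = r₀/(1 + τ/θ), where τ is the lifetime and θ is the rotational correlation time. Reading higher anisotropy as slower motion requires similar lifetimes in both buffers.

That is unlikely here, because iodide is a collisional quencher of NBD and chloride is essentially not. Taking r₀ as roughly 0.4, a rise from 0.20 to 0.23 needs only about a 26% shorter lifetime. At 150 mM iodide, this corresponds to a Stern–Volmer constant of roughly 2.4 M⁻¹, which is plausible for an interfacial helix even with some repulsion by POPG. Background subtraction, grating correction and replication will not remove this effect.

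The student therefore cannot conclude that the helix is less mobile in KI, since quenching alone could explain the whole increase. The comparison needs lifetimes in both buffers, ideally with time-resolved anisotropy, or a non-quenching replacement salt.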